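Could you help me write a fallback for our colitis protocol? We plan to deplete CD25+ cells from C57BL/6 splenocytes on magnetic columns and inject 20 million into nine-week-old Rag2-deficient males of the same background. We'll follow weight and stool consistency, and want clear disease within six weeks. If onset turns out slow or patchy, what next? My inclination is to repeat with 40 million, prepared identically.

Your fallback assumes that an identical preparation will behave the same way at any size. That is unsafe for a mixture whose members multiply and change one another's fate. The composition in the syringe is only a starting point, and a process that fails with few founding cells may succeed with more.

Here the process works against you. Regulatory T cells are rebuilt after transfer, partly by conversion of conventional ones. About 6 million conventional CD4 cells can support protective rebuilding, whereas 2–3 million don't. It also requires B cells, of which 10 million suffice, and CD25−Foxp3+ cells, of which about 1% of the CD4 population is enough. Your columns let both through. At 40 million splenocytes you would meet all three conditions, most mice might never reach endpoint, and you could wrongly decide that your colony resists colitis.

Since doubling can abolish the disease, write the fallback this way. Stain the depleted cells for CD4, CD25, Foxp3 and CD19, and multiply each fraction by the viable count. If you are well short of 3 million CD4+CD25− cells per mouse, adjust to that. If you need more, remove the B cells or purify the CD4 cells, which remain colitogenic at 6–10 million.

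Run any new dose alongside the old one, because the threshold rests on limited evidence and may shift with your microbiota or depletion efficiency. Measure Foxp3+ cells among blood CD4 cells on days 14 and 28, and collect colons around day 28, however well the mice look.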